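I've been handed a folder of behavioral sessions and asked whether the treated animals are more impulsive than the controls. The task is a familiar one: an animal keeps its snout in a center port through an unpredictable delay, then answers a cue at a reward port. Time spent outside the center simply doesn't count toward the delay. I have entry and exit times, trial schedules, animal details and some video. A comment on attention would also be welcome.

I need to classify every withdrawal before the cue by where the animal goes next. If it enters a reward port early, I'll record a false alarm. If it quickly comes back without that visit, I'll record a premature initiation. Both will be main outcomes. Counting only false alarms is tempting, but starting and canceling is cheaper, and I expect it several times as often. I could miss a real impairment by leaving it out.

That makes filtering delicate. I'll mask the groups, look at withdrawal durations, and decide what counts as sensor chatter or wandering off. The video should tell me whether I'm erasing real movements.

Once correction trials are out, I'll divide each animal's counts by its number of trials, keeping multiple events from the same trial. I'll plot both rates against scheduled delay. Long waits are where I'd most expect a difference, so I'll separate them from short ones before unmasking. Four seconds is a reasonable boundary if holds run to about twelve.

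My model needs group, hold length and their interaction, with sex and repeated measures accounted for, plus litter if treatment was prenatal. I'll see whether a few animals carry any effect. Completed trials and mean reaction times will help me spot learning, motivation or movement problems.

For attention, wrong choices and omissions may be too sparse. I'll compute reaction-time skewness per animal and hold category: n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], with x a reaction time, n the trial count and s the sample standard deviation. I won't trust a high value produced by one trial.

I'll present both impulsivity measures, since initiations aren't guaranteed to be more sensitive. Their support comes from unpenalized, cumulative holds like this one and may not extend to punished withdrawals. If hyperactivity matters to the interpretation, I'll ask for separate activity data.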